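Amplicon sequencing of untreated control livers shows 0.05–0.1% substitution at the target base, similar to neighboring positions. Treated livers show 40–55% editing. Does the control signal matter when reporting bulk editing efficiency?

No, it doesn't materially affect your result. A signal of 0.05–0.1% that matches neighboring positions is ordinary PCR and sequencing background, and it is at least 400-fold below your editing. Report the 40–55% without subtraction, show the untreated values alongside, and state in the methods that no background correction was applied.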